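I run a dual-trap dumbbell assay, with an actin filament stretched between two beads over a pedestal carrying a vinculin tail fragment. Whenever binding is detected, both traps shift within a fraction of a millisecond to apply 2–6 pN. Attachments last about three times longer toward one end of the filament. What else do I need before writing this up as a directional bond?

You need slow ramps on that preparation, because sudden loading may alter the bond and create asymmetry even at matched final forces. Keep both traps still and sweep the pedestal each way at 5–6 pN/s, accepting attachments that start unloaded. Compute k(F) = r(F)p(F)/S(F) from the measured loading rate, rupture-force density and surviving fraction, respectively. Overlay your existing rates by direction. If they differ, report protocol dependence and vary the shift's rise time. This effect is known from just one dynein fragment, so your result may well survive.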